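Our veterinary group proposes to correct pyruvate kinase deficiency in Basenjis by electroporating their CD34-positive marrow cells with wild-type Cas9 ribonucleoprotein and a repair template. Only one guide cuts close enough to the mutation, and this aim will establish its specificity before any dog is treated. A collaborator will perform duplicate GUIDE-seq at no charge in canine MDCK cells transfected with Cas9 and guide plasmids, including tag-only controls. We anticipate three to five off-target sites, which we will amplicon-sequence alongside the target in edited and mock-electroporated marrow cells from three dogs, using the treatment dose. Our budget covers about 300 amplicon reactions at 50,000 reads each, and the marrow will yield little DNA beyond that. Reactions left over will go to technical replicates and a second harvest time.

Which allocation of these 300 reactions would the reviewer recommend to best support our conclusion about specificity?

Each locus costs six reactions, since it must be read in edited and mock cells from three dogs. The target and five off-target sites would therefore use only 36, leaving almost nine tenths of the budget for repeat measurements. The same budget could examine 50 loci once in every sample.

The expectation of three to five sites is the weak assumption. This guide was chosen for its position, with no opportunity to select for specificity, and sustained plasmid expression of wild-type Cas9 could reveal dozens of sites. Many would probably be untouched by a brief ribonucleoprotein exposure, but that is what the marrow experiment must establish. A short list would not be wholly reassuring either, because tag capture may be inefficient in MDCK cells, whose chromatin and sequence also differ from those of Basenji marrow. Duplicates and tag-only controls help exclude spurious sites, but cannot recover those the system misses.

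Technical replication would add comparatively little. At 50,000 reads, editing of 0.1% gives about 50 reads, and 50 ng of DNA supplies roughly 20,000 genome copies, about 20 of them edited. Below that level, PCR and sequencing errors increasingly set the limit, and repetition does not remove systematic errors. Three dogs with matched mocks already provide replication. A second harvest is also a poor use of scarce DNA, since cutting should be largely complete within three days and brief culture says little about clonal expansion in a dog.

I recommend a single harvest at about three to four days, with 288 reactions assigned to the target and 47 candidate sites across all six samples, and twelve held for failures. The panel should take GUIDE-seq sites first, including weak ones and those found in only one duplicate, with any remaining places filled by the closest predicted matches in a Basenji genome. If candidates exceed the places, the applicants should prioritise by signal and proximity to cancer-related genes, and state how many went untested. I am confident that this would support their conclusion better than replicating a handful of loci, although it would establish specificity only at the tested sites and down to roughly 0.1%.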